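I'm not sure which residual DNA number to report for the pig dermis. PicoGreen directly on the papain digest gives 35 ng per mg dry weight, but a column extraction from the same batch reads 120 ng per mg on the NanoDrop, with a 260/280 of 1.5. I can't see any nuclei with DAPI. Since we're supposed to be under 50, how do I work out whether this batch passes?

I wouldn't report either number yet. Purify DNA from the digest and measure it with PicoGreen, using a spike to check recovery.

The 120 is the less trustworthy figure. A 260/280 of 1.5 suggests protein contamination or a reading near the NanoDrop's limit, and absorbance also counts RNA and free nucleotides. The 35 is probably closer, but crude digests can suppress fluorescence, and recovery of only 70% would put you at the limit.

Take three pieces from different areas, including the thickest, dry to constant weight and digest about 10 mg of each completely. Split each digest and spike one half with known DNA, roughly equal to the amount expected. Read both directly at 1:10 and 1:40, against standards in matching papain buffer, and again after purification. Dilutions should agree, with recovery around 80 to 120%. Columns can lose small fragments, so a lower purified value doesn't overrule a validated direct reading. For a quick check today, run PicoGreen on your existing eluate.

If the validated results are consistently below 50 ng per mg dry weight, the batch passes that criterion, and you can report the mean, spread and recovery. Your DAPI result supports this, and the usual criteria also call for a gel showing fragments below 200 bp. If results straddle 50, repeat the DNase treatment and washes.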